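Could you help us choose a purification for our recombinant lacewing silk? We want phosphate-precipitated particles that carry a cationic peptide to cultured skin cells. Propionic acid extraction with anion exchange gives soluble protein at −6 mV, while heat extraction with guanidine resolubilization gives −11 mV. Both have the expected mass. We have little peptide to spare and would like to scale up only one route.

Make particles from both stocks and measure their charge before dropping either route. Use equal protein concentrations, add one part silk to ten parts 2 M potassium phosphate at pH 8, wash, and determine zeta potential in 10 mM NaCl. This uses no peptide.

Your solution values could point the wrong way, possibly because folding changes which residues the particles expose. Guanidine-free acid preparations can be less negative when dissolved yet about twice as negative once assembled, with doxorubicin loading higher by something like 70%. This is not established for lacewing silk or peptides, and hydrophobic binding may also contribute.

Confirm the ranking with 25 µg of peptide in 1 ml per 1 mg of particles, incubated overnight. Subtract the peptide left in the supernatant and divide by particle mass. Include a particle-free tube for wall losses and a neutral compound to help distinguish charge from surface area.

Scale up the better loader. If acid-route particles are too coarse, precipitating that stock and redissolving it in guanidine thiocyanate should make them smaller and smoother, but repeat both measurements afterward.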